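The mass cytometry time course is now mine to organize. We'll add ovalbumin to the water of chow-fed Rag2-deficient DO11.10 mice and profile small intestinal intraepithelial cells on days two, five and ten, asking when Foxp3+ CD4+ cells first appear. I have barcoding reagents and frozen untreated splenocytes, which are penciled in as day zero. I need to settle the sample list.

Those splenocytes could make resident Tregs look like a rapid response. In this line, chow-fed animals that never receive ovalbumin can have a greater Foxp3+ share of epithelial CD4+ cells than wild types, while the thymus has none and the spleen barely any.

That varies between labs, so I'll compare epithelium and spleen in our untreated stock, gating live transgenic CD4+ cells. Each harvest also needs epithelium from plain-water mice on the same chow. I'll date the response from when the fed animals rise above those controls.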